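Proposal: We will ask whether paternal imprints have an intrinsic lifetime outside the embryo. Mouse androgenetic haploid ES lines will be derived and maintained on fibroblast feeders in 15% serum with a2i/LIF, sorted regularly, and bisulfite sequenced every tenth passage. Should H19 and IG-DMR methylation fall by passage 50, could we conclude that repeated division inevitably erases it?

Review: The design uses one medium for both founding and keeping the lines, so the number of divisions rises together with the length of exposure. A condition that helps cells establish themselves can slowly damage what they inherit, and that damage then looks like ageing.

Here the exposure is probably serum. Lines left in serum plus a2i gradually lose methylation at both of these differentially methylated regions (DMRs), whereas lines withdrawn early can retain it to about passage 60. The applicants would probably see their decline, and would mistake an avoidable culture effect for a clock.

I ask that a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF) be present from blastocyst plating onward, with serum confined to the outgrowth and first one or two passages. It cannot be omitted altogether, because outgrowths started without it fail to passage. The lines should then move permanently to serum-free N2B27, still on feeders. Since this also changes the base and supplements, it will not isolate the effect of serum. The proposed time course should be run on these switched lines.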